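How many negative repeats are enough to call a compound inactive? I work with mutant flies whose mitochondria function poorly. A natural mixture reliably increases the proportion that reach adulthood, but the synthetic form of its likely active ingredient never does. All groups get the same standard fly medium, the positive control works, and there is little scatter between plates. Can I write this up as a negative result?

More repeats on that medium won't settle it. Read the recipes for everything the larvae eat or touch, including the agar, and look for nipagin, also sold as Tegosept or methylparaben. This antifungal can damage mitochondria. Added to slight toxicity from your synthetic preparation, it could hide the entire benefit, reproducibly, while the mixture still rescues.

If it is there, pour fresh medium with and without it. Test the compound, the mixture and no supplement on both, in mutants and healthy flies, without changing dose or delivery. Start with five or more plates of 25 first-instar larvae per condition, and note any microbial growth.

Work out how much the compound raises survival over the unsupplemented group on each medium. Then subtract the gain with nipagin from the gain without it, estimating uncertainty across plates. A clearly positive difference indicates masking. Equal improvement in every group means only that nipagin was harmful. Even small losses in supplemented healthy flies suggest adverse effects.

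This has been seen in just one mutant, and the explanation is unproven, but checking is cheap. If the compound still fails, look at purity, dose, uptake and combinations.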